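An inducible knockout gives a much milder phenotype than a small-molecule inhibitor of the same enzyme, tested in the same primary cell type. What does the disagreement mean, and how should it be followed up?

Most often, either the inhibitor has additional targets or the knockout cells retain enough enzyme to get by. Gradual loss can also allow compensation, and an inhibited enzyme can do harm that an absent one cannot, as when PARP inhibitors trap PARP1 on DNA.

The most informative experiment is an inhibitor dose response in knockout and control cells, after confirming loss of protein and activity. If the drug still works in cells that truly lack the enzyme, it is acting through something else, possibly a paralog. If the knockout protects them, the drug needs its target, which suggests trapping or adaptation to the loss. If enzyme remains, wait longer or sort the deleted cells, since escapers can overtake a culture. Waiting may not be enough in quiescent cells, where some proteins can outlast their gene by months. In that case, dilute the enzyme through several divisions if the cells allow it, treat controls alike and blot again before testing.

For suspected off-target activity, try a chemically unrelated inhibitor and an inactive analog, and check that the phenotype appears at the concentration that blocks the enzyme. Rescue by a drug-resistant mutant is the strongest evidence of on-target action. To separate trapping from adaptation, use acute degradation, which should reproduce the drug's effect if adaptation was masking it. A catalytically dead version expressed in the knockout can test whether the inactive protein itself is harmful.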